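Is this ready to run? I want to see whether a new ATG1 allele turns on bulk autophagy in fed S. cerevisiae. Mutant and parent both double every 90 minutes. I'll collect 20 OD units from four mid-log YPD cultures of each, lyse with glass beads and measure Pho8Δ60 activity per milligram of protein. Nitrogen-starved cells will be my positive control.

You are treating the signal present at harvest as a record of all that was made. If it drains away meanwhile, an active process looks idle. People labelling new mitochondrial protein in T cells meet this during warm dye washouts, when lysosomes keep removing signal and cells with fast turnover seem to make less.

Your drain is probably growth. At that doubling time, a simple model leaves only about two hours' worth of activated enzyme in the cells, so you could wrongly declare the allele inactive. Identical growth rates won't rescue a difference squeezed toward background, and starved cells avoid the problem by barely dividing.

Because a constitutive mutant can read as wild type in YPD, add an arrested arm first. At OD600 0.3, mix nine volumes of culture with one of fresh 2 M hydroxyurea in the same medium, giving 200 mM. Use synthetic medium too if possible. Compare strains at four and eight hours, confirming that the parent stays at baseline and that phospho-Sch9 still shows active TORC1.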